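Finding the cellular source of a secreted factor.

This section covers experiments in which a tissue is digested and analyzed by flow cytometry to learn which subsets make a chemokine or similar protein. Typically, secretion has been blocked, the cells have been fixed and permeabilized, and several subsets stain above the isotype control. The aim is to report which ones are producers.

1. Apply brefeldin A from digestion onward, for roughly four hours. It holds new protein inside but leaves previously bound ligand outside.
2. Always prepare a surface-only aliquot, stained cold and intact, then fixed and permeabilized. Cells that capture the factor stain specifically, so they pass an isotype comparison and resemble producers.
3. Stain a companion aliquot after permeabilization to obtain total signal. Keep antibody, concentration and settings identical, with separate background controls, to permit subtraction.
4. From background-corrected medians, calculate internal signal as total minus surface, and surface fraction as surface divided by total. Rank subsets on internal signal, because capture may differ between them. Evidence for such differences is limited, so check your tissue. Negligible surface staining means little concern.
5. Cross-check by masking surface epitopes with the same clone, unlabeled, before staining internally, because fixation makes the arithmetic approximate.
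6. Require supporting transcript data for every proposed producer, because endocytosis also puts protein inside cells.
7. Survey the remaining compartments, because the main source may lie outside your gates.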